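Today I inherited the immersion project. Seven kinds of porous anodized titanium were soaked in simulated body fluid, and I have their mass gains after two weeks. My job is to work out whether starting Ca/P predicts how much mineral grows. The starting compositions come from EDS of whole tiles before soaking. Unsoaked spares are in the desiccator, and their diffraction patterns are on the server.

The predictor needs attention first. Viewed from above, rough tiles can show Ca/P as much as roughly 0.5 higher than in section. That gap varies by coating and could scramble my horizontal axis.

I'll section and polish the spares, then run three EDS lines across each coating. Keeping only solid outer-layer points within 2 µm of the surface, I'll calculate mean calcium over mean phosphorus in atomic percent. Those ratios go into the regression. Their accuracy isn't established, so I'll compare them with diffraction and show the whole-tile fit alongside.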